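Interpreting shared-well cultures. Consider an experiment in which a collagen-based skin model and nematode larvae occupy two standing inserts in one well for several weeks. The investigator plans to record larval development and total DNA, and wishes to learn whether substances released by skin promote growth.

Larvae housed this way can become embedded in cells and matrix. The layout therefore cannot establish a soluble effect, and total DNA will include any incoming cells.

Because laboratories obtain differing results, verify separation locally. Give the tissue's cells a stable, unique marker. Keep larvae beside this tissue and, in other wells, beside cell-free gel, handling both identically for the full duration. Then image them. Marked cells on larvae beside the tissue show that separation failed.

Until separation is verified, describe a co-culture effect that may involve contact, and do not assign extra DNA to the larvae.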